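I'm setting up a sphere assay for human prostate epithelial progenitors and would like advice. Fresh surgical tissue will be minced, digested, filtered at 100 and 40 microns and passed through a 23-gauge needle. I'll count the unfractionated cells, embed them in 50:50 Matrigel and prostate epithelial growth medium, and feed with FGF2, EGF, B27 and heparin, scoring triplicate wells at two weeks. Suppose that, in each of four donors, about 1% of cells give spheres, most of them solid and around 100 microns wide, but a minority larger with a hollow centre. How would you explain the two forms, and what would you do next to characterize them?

A yield of about 1% is reasonable for unfractionated prostate, where only a small subset of cells can proliferate extensively. Surgical tissue also carries blood cells, so could they account for either form? That would require them to grow into large, cohesive structures in an epithelial medium without haematopoietic cytokines. Mature leukocytes will mostly die or remain single, and the rare blood progenitors would at best make loose colonies. They add to the starting count, making 1% an underestimate per epithelial cell, but they won't explain the spheres.

The shapes follow from how prostate epithelium grows in matrix. These conditions favour basal cells, which typically form compact balls with p63 and keratin 5 strongest at the rim. When cells polarize and begin luminal differentiation, a cavity can open and expand with fluid, giving a larger, gland-like structure. Luminal progenitors can also found hollow spheres directly. A large sphere can lose its centre through cell death too, but that leaves debris and a ragged edge, whereas a true lumen has an orderly lining.

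So the solid spheres are most likely basal-like progenitor growths, and the hollow ones more differentiated, lumen-forming structures, arising either at a later stage or from a different founder.

To characterize them, first image individual spheres from the single-cell stage to see whether solid ones open up or the forms differ from the outset. Section both and stain for p63 and keratins 5 and 14, for keratins 8 and 18 and androgen receptor, and for ZO-1, Ki-67 and cleaved caspase-3. Then pick each type, dissociate it and passage it serially to compare self-renewal and see which forms it regenerates. Add dihydrotestosterone to test for luminal maturation and PSA expression. Finally, plate sorted basal (Trop2-positive, CD49f-high) and luminal (CD26-positive, CD49f-low) cells separately to identify the founder of each form.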